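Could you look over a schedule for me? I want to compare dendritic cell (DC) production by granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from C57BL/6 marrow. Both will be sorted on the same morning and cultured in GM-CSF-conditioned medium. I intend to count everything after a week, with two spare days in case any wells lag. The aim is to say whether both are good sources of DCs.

Extend the GMP arm to about three weeks. Under your conditions, DCs from MDPs reach their maximum within a week, but those from GMPs do so after week two. Your two spare days would still miss that rise, and you could dismiss a good source.

Seed separate wells for each harvest. Count live CD11c+ MHC II-high cells from MDPs around day 7 and from GMPs on day 21, exchanging half the medium for fresh GM-CSF medium every three to four days. Include both progenitors on both dates so that you also have comparisons at equal culture age.

You may wonder why GMPs take so long. The delay goes with the starting progenitor, since it remains when the two share a well, when filler cells are left out and when input is doubled. Its mechanism is unresolved. GMPs might have intermediate stages to pass through, or their progeny might await signals from the ageing culture. The schedule is the same under either explanation, so reserve the incubator space through day 21.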